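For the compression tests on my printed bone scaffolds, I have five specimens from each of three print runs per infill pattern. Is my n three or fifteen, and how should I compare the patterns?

Your n is three per pattern if you want conclusions that hold across print runs. The five specimens within a run share the same printing conditions, so counting all fifteen as independent overstates your precision.

Average each set of five, then analyse those run means according to how you printed:

- If each run contained only one pattern, use one-way ANOVA followed by Tukey's comparisons, or Welch's t-test for just two patterns.
- If each run contained every pattern, include run as a block in the ANOVA, or use a paired t-test for two patterns. This removes variation shared within a run.

A mixed model that accounts for the grouping by run is useful if you have lost specimens, but with balanced data it usually gives much the same answer.

Plot all fifteen points, coloured by run, with the three means on top. Report "n = 3 independent print runs, five specimens per run", and give differences with 95% confidence intervals, since a nonsignificant result with three runs does not show equivalence. If you need more precision, extra runs will usually help more than extra specimens per run.

Check measured porosity or apparent density alongside modulus and strength, too. Patterns with the same nominal infill can deposit different amounts of material, which may explain why one looks stronger.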